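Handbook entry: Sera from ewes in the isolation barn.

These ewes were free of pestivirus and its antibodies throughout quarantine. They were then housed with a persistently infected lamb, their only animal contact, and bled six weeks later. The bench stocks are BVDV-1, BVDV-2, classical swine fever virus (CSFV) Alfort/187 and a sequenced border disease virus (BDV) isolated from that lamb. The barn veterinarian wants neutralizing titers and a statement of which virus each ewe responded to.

A hasty BDV report can mislabel sheep that actually met a CSFV-related ovine pestivirus. This happens when the infecting virus is unknown and a genotype 1 strain such as Alfort/187 is the only CSFV tested. Such sera may react strongly with genotype 2 but weakly with genotype 1, leaving BDV on top. Field sera therefore need genotype 2 strains from the outset.

These ewes had a single source of infection, and its sequenced virus is on the bench. No reference strain has to stand in for an unknown one, so use the routine procedure.

1. Match each tube to its quarantine sample and housing record. This ties any new antibody to the period spent with the lamb.
2. Titrate the paired sera against the four stocks in one run, so that variation between days does not distort the comparison.
3. Include cell controls, known positive and negative sera, and a back-titration of each stock. An excessive virus dose lowers apparent titers, and an insufficient dose raises them.
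4. Dilute further any serum that still neutralizes in the last well, because an exact ratio requires endpoints.
5. For each ewe, divide the reciprocal titer of the leading species by that of the runner-up. Require at least four, since a single twofold step is within ordinary assay variation.
6. Check agreement across the ewes. Repeat any result that is discordant or below fourfold, and leave it indeterminate if the margin stays small. Rebleed negative ewes, because contact infections do not all start on the same day.
7. Where BDV leads by the required margin, report seroconversion to BDV and name the isolate. Read the lower titers against the other stocks as cross-reactions.

Additional CSFV strains are unnecessary for this submission, because the panel already measures the response to the very virus these animals encountered.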